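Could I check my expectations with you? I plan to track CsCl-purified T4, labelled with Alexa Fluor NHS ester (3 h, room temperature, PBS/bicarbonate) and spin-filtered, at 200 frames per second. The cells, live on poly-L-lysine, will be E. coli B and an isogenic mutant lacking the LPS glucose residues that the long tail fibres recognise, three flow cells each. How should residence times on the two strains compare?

The quantity measured is how long a fluorescent spot stays with a cell, so it helps to follow the phage from gradient to track. Abrupt removal of CsCl can burst T4 heads, leaving ghosts that still bind, but stepwise dialysis avoids this. During labelling, dye either couples to protein or hydrolyses. Most free dye passes through the spin filter, and the remainder diffuses too quickly to form phage-like tracks. Phages lost on the membrane reduce the yield equally for both strains.

The coupled dye could modify lysines at the fibre tips and obstruct binding. However, most accessible lysines lie on the large head and sheath, labelling is normally partial, and each phage has six long fibres. Erasing the strain difference would require disabling most particles, which is unlikely at ordinary labelling levels. A damaged minority would add brief visits on both strains and merely dilute the contrast. Comparing titre and adsorption with mock-labelled phage would quantify this.

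In the flow cell, some phages will stick to poly-L-lysine. These could mimic long visits where they overlap a cell outline, but should affect a small area and can be estimated from the bare surface. Those reaching E. coli B can bind its terminal LPS glucose, then leave or attach irreversibly. B lacks functional OmpC, the alternative receptor used on K-12, so the mutant offers no comparable fallback. Finally, defocus and bleaching truncate some tracks, shortening the longest visits without reversing the ranking.

Residence times should therefore be longer on E. coli B. Both strains will show many fleeting encounters, but B should add a pronounced tail of longer visits, including phages that remain until the recording ends. The mutant should show mostly brief contacts and very few lasting attachments. Compare survival curves, treating unfinished visits as censored, because the medians may differ much less than the tails.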